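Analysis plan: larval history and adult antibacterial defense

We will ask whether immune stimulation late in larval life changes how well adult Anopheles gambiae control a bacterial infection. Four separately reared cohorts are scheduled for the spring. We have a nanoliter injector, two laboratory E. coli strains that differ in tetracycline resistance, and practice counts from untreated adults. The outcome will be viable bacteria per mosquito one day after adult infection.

The primary contrast will be live E. coli versus sterile LB. A killed inoculum would prevent carryover, but is likely to remove the protection as well, apparently because the stimulus has to last through metamorphosis. With live cells we anticipate loads falling by half or more.

1. We will grow the sensitive strain overnight in LB at 37°C, adjust it to an OD600 near 5, and inject 69 nL fresh into the mesothorax of early fourth instars, targeting 34,000 colony-forming units.
2. Every inoculum will be plated and the preparation adjusted as needed. Dose is colonies × dilution factor × injected volume ÷ plated volume, with volumes in the same units.
3. Comparison larvae will receive nothing, LB, culture heated at 95°C for 10 minutes, or 1 µm carboxylate-modified microspheres at 0.2% solids in PBS. The microspheres supply a lasting stimulus without infection.
4. Five-day-old adults will receive a similar dose of the resistant strain. At 24 hours, each will be homogenized and plated on tetracycline, so only challenge bacteria are counted. Each cohort will supply at least ten adults per treatment and sex.
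5. Unchallenged adults will provide hemocyte counts and carryover counts on antibiotic-free plates.
6. We will model load by treatment, sex and their interaction, blocking by cohort, because males tend to carry more bacteria and fewer hemocytes.

Persistence is unproven and the evidence for it is narrow. Protection from live cells and microspheres, with none from heated cells, would support it in our colony. If both live cells and microspheres fail, we will verify delivery before reporting no effect.

We will describe protection as transstadial immune activation if carryover or elevated hemocytes precede challenge. We will draw no conclusions about survival or resistance to other infections.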